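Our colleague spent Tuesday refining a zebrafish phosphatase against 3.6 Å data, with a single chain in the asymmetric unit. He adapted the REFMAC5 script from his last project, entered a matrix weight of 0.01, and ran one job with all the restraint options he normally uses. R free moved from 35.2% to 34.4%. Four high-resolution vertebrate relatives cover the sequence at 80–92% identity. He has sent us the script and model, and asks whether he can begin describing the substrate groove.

Review: The model deserves another round first, because three choices in the script are likely to be holding it back.

The most easily missed is that it generates riding hydrogens. Adding no parameters does not make them harmless. At resolutions poorer than 3 Å, their usual effect in REFMAC5 is an R free about half a point worse. He should replace that setting with MAKE HYDROGEN NO.

The fixed weight should also go, as automatic weighting is more often better, typically by several tenths of a point. Finally, the script applies homologue and jelly-body restraints simultaneously, so the model is never released from its reference to follow the data.

We recommend this rerun.

1. Sort the relatives by global plus local r.m.s.d., lowest first. All pass the 75% identity and coverage thresholds, and identity above 85% is preferred.
2. Apply ProSMART homologue restraints for 40 cycles without jelly-body, with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
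3. Continue from that output for 20 cycles, exchanging the external restraints for jelly-body restraints at sigma 0.01.
4. Repeat for the top one, two and three relatives, the bottom one, two and three, and all four. Include trials of backbone hydrogen-bond restraints and of jelly-body alone.
5. Score each result as Q = R free + c × (highest MolProbity percentile − this result's percentile), and take the minimum. The factor c is the range of R free over the range of percentiles, or zero when the percentiles do not vary.
6. Look for better Ramachandran statistics and inspect the difference maps, especially around the groove. If refinement is stuck, return to molecular replacement with other conformations.

A total fall of two to three points is plausible, although the selected R free will be a little optimistic. The hydrogen penalty has no established cause, says nothing about clashscore and may not carry over to later releases. He can measure it by repeating the winning protocol with hydrogens restored.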